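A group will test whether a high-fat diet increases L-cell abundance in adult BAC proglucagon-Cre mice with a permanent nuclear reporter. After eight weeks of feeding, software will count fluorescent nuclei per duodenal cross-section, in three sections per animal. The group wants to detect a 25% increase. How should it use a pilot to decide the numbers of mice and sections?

Model answer: A power calculation presumes that the right objects are being counted, and here membership depends on a single tag. When a tag extends to unsurveyed lineages, their numbers and responses are attributed to the intended one. Thus, in zebrafish hearts prevented from regenerating, extra cells bearing smooth muscle actin can be mistaken for activated fibroblasts on mammalian precedent, although they lack a fibroblast label.

The software will likewise overcount, because labelling by BAC proglucagon-Cre is not confined to L cells. The driver also recombines in hormone-negative villus mesenchyme, a population that appears after birth and can apparently drive a knockout phenotype. Its clustering may inflate variation between sections. Its response to diet is unknown, but any expansion would be read as more L cells, a bias that replication cannot remove.

The pilot must therefore establish identity before variance. Stain both diet groups for GLP-1, vimentin and α-smooth muscle actin, rather than chromogranin A, HuC/D and CD45, which would leave the mesenchyme unclassified. Make lamina propria and epithelium separate primary counts, sampling many villi. Then choose section and animal numbers from the within-mouse and between-mouse variation in GLP-1-positive epithelial cells.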